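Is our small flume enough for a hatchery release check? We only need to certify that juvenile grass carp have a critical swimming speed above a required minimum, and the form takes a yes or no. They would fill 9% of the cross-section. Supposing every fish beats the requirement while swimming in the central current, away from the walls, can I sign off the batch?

Yes. A section that tight causes trouble when you need the actual critical speed, which in young grass carp comes out nearly a quarter below its value at 2% blockage. You only need to show that they exceed a minimum, and a setup that lowers performance makes passing harder. Because your fish would be in the central current, slow water along the walls could not have helped them through.

Use the small flume with your normal calibration and protocol, note where the fish swim, and sign off those passes.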